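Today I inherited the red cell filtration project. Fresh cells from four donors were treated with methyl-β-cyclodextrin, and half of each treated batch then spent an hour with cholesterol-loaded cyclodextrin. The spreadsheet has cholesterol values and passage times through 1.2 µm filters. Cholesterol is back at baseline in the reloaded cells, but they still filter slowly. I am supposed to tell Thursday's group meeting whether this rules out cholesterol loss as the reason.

I can't rule it out, because an extract tells me nothing about where cholesterol sits. Add-back can restore the full amount while the cholesterol-enriched domains at the rim stay missing.

I need to see live untreated, depleted and reloaded cells from a fresh draw. I'll label them in suspension with the cholesterol probe mCherry-D4 (0.55 µM, cleared of aggregates, with 1 mg/mL albumin) for 25 minutes at 20 °C. After a gentle wash, they get four minutes to attach to poly-L-lysine and four to spread in fresh medium, then go straight under the confocal.

What matters most is counting rim and central domains separately on each cell face, since brightness can persist without domains. I'll call the rescue complete only if content, counts and rim fraction (rim domains divided by all domains) match untreated cells, within tolerances fixed beforehand from untreated replicates.

If the rims are bare, Thursday's answer is that repletion was incomplete and cholesterol remains a candidate. That would still leave it unproven that rim domains control filtration.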